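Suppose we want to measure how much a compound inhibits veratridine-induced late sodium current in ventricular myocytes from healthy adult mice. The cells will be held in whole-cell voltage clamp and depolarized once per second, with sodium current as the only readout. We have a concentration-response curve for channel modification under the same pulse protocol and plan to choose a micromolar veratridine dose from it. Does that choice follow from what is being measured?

Veratridine impairs inactivation, so the induced late current comes from the channels it modifies. In intact, paced mouse myocytes, that current goes on to load calcium. There, just 20 nmol/L provokes unpaced transients, and higher doses appear to cause irreversible overload, making a borrowed micromolar dose risky.

Here, however, the amplifier sets the voltage, the pipette solution exchanges with the cytoplasm, and the measurement stops at the current itself. Channel-level potency therefore describes the very quantity being recorded. Choose the micromolar dose from the curve as planned.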